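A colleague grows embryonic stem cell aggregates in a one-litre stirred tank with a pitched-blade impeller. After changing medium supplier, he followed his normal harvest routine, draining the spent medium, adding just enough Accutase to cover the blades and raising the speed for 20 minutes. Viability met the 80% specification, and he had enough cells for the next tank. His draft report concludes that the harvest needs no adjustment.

The report needs a recovery figure. With this impeller too, cells that rupture or become snared in DNA escape counting, so acceptable viability could conceal the loss of half the culture.

On an expendable run, he should sample 3 mL of fully suspended culture before draining and note the volume remaining. He should digest the pellet in 1 mL Accutase for 20 minutes at 37°C, flicking every five minutes and triturating only afterwards. Triplicate counts, averaged and divided by three, give the starting density. Percent recovery is 100 × total harvested cells / (starting density × remaining volume). Replicate runs of this tank in the old medium supply the acceptance limit.

A large deficit at matched enzyme time would suggest medium-dependent shear sensitivity, though that explanation is unproven. Slower agitation, gentle external dissociation and several levels of shear protectant during culture would each need testing.

He should retain the old medium until recovery, morphology and expansion hold across at least three tank-to-tank passages, with log cumulative expansion climbing linearly.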